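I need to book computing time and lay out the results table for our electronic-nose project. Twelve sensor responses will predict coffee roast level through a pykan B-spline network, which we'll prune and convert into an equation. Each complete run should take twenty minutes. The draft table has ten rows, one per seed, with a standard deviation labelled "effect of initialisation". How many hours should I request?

That label assigns all the scatter to the one thing I vary. But a pipeline that makes hard choices between close alternatives may scatter by itself, and without identical repeats the two sources are inseparable.

Here the choices are the functions substituted for splines. With spectra, that substitution can vary drastically at a fixed seed, probably from magnified floating-point differences. I suspect it can with gas sensors too, in which case I'd be blaming initialisation for conversion failures.

The booking has to cover replication within seeds, because a repeatable network needn't give a repeatable equation. Ten initial runs, plus five more for each of three seeds, makes 25 runs, so I'll request nine hours. Those three will include the worst and our preferred seed, repeated in shared and separate processes. I'll store every equation and tabulate network accuracy, equation accuracy and equation-to-network R² on validation data, listing the two spreads separately.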